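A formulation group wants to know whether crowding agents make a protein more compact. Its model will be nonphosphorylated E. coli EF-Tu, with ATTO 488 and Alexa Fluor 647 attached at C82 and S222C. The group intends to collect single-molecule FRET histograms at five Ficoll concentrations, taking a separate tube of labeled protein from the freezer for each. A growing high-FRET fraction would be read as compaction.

Question 1. What should be done first?

Measure newly labeled, never-frozen protein with GDP and no Ficoll. This mostly open sample provides the reference.

Question 2. Why not trust tubes flash-frozen in glycerol?

They can unpredictably show an added population at efficiencies of about 0.9 to 1, mimicking compaction. This has not been studied systematically, so the group should check its own tubes.

Question 3. Which protein should go into the series?

Use fresh protein by default. Admit a thawed tube only when its Ficoll-free GDP histogram matches the reference, and otherwise label more.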